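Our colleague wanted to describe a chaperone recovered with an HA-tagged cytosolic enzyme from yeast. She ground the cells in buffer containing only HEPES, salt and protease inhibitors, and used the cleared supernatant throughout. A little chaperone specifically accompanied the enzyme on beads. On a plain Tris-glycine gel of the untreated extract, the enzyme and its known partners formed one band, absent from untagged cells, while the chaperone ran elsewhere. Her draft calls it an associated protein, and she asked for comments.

Detergent can strip a genuine subunit from a membrane complex while the other components remain together. For that reason, a candidate missing from the native band of solubilized membranes deserves a detergent titration before anyone retags it or calls it merely associated. A failed reverse pull-down would not exclude it either, since true subunits can precipitate one way only.

This enzyme, however, is soluble and never met detergent. There is nothing to titrate, and her ordinary reading is right. The untagged sample shows that the complex band is not anti-HA background, and the known partners show that the assembly survived electrophoresis. The chaperone co-precipitates specifically but does not travel with that assembly, which is what association means here.

She should keep the wording, show the input, eluate and control lanes beside the native blot, and state the buffer. Retention of partners varies between laboratories and preparations, so the usual check with an independent culture is worthwhile. The draft can then go forward.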